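Can a measurement invent a molecule? When researchers digest transfer RNA to count its components, some heavily modified uridines come out partly as a heavier, unidentified substance, probably formed as stubborn fragments are cleaved. Adding ready-made components as standards misses the problem. To see what enzymes do to an unusual starting material, one must put that material through the process.

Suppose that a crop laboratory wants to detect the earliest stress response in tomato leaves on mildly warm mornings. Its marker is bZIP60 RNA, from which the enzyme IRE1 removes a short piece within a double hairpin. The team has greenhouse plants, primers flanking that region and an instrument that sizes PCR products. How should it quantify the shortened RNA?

This plan also sends an awkward structure through an enzyme before anything is counted, giving new forms a chance to arise. PCR takes the place of digestion, and the hairpins that of the modified uridines. Here, however, a byproduct could mimic the target, making comfortable plants look stressed.

In Arabidopsis, PCR on unspliced bZIP60 creates a small peak at the spliced size, probably because of those hairpins. Tomato needs its own check. The team should amplify genomic DNA, which carries only the unspliced sequence, beside its samples, with matching template amounts and cycling. Any spliced-size signal from it should be subtracted. If detecting the rare product overloads the common one, percentages will be inflated, so the team should calibrate with known amounts of spliced RNA and report background-corrected copies.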